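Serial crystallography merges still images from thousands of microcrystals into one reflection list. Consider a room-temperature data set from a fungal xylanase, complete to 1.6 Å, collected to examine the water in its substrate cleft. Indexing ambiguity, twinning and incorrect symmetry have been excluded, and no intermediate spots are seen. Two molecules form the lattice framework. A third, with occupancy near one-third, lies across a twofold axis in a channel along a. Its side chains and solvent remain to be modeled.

However the intensities were recorded, the third molecule's density is averaged with its mate's, and direct building confuses their waters. An artificial threefold supercell untangles them.

Triple a, verifying that the space group still generates the framework. Add framework copies shifted by one and two original repeats, and insert the third molecule once, clear of its mates. All chains take full occupancy. Reindex as (3h, k, l), then extend the existing free-R flags to every unmeasured reflection. Separation depends on this extension, because it lets REFMAC5 supply calculated terms for the gaps in the 2mFo−DFc map.

After each rebuilding session, recreate the translated chains from one corrected copy, refine under NCS restraints and validate the geometry. No observations have been gained, so the apparent fit is flattering. Difference peaks recur in all three subcells and must be allocated by hydrogen bonding.

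The deposited model is collapsed to the measured cell, with the third molecule and its solvent at 0.33, and refined once against the original reflections. Since the procedure has little track record, judge it by that refinement's R-free and difference map.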